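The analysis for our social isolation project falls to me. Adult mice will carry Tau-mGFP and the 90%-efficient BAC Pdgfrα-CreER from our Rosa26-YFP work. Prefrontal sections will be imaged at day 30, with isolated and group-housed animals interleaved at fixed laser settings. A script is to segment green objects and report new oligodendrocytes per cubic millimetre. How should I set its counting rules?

Microscope drift would be most people's concern, but interleaving spreads it over both groups. Before choosing thresholds, though, I notice that our reason for trusting the green objects comes from work with another reporter. A driver isn't specific in isolation. What shows up also depends on where the reporter can be switched on and expressed.

Our driver is the Kang line, and with Tau-mGFP it can give seemingly nonspecific signal across the CNS, at day 7 as well as day 30. One tamoxifen dose does it too. This rests on little evidence, and recombination in tau-rich neurons is just a candidate explanation. But my script would chop a continuous signal into objects and call them oligodendrocytes. Similar totals might then persuade us that isolation does nothing.

So the counting rules have to start with different mice. I'll ask for the less efficient Rivers Pdgfrα-CreERT2, verify its origin, and develop the script on a day 7 and day 30 pilot with vehicle and Cre-negative controls. Even then, green won't mean oligodendrocyte, because a subset of progenitors is labeled too. I'll class PDGFRα-positive cells as progenitors, negative cells without internodes as premyelinating, and cells with internodes as myelinating. The labeled fraction of progenitors should match between groups before I compare fates.

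For confirmation, particularly of a null result, I'll request Kang mice without Tau-mGFP, given 0.2 mg/mL EdU in their water from day 7 for about 24 days. After checking that nearly all progenitors contain EdU, I'll compare densities of EdU-positive, CC1-positive cells.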